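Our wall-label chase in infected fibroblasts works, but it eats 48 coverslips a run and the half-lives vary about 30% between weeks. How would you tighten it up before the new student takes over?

I'd move it to glass-bottom 96-well plates and standardise the washout, a likely source of weekly drift. Use five time points in duplicate, at zero and roughly 0.5, 1, 2 and 3 half-lives, plus duplicate no-probe and uninfected, probe-treated controls. That is 14 wells for one condition. First refit your old runs using only those points to check that the estimates hold. The same reduced design works on coverslips if plates don't suit your microscope.

Stagger the pulses so that all wells are fixed together at the same infection age. If turnover changes quickly with infection stage, pulse together and use separate chamber slides for each fixation instead. Specify seeding density, passage range, MOI and wash timing, and use single-use probe and inoculum aliquots. Chase in warm medium with excess unlabelled competitor, and stain everything from one fresh mix.

If you use a dipeptide, retained probe can keep incorporating despite competitor and inflate the half-life. Check once by chasing with a reversible inhibitor that prevents labelling in your organism (125 µM MP265 for Chlamydia). If the rates agree, keep your ordinary chase. If label fades faster and returns on inhibitor removal, use the blocked chase and report loss during synthesis arrest.

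Keep imaging settings and the analysis script fixed. Subtract measured background, normalise to each run's time zero and treat the plateau consistently, since a floating baseline can move a half-life considerably. Record bacterial growth too, as dilution alters signal per cell.

Before handing over, run it side by side with the student using the same cells. Disagreement between you suggests handling, while agreement within runs but drift between weeks suggests cultures or reagents. If drift persists, report results relative to a reference condition included every time.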